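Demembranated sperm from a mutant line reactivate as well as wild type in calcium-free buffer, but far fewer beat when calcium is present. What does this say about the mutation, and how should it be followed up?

The mutation most likely affects calcium regulation of the axoneme while sparing the basic motor. Because the membrane is gone, channels and pumps are unlikely to explain it. My first guess is that mutant flagella enter calcium arrest too readily, through a calcium sensor such as calmodulin or calaxin, or the radial spoke and central pair system. Alternatively, fragile axonemes may fail under calcium-induced bending or proteolysis.

First test reversibility by perfusing stopped sperm with excess EGTA plus ATP. Recovery points to regulation. If they stay stopped, look for fraying and repeat with leupeptin or E-64, where protection would implicate a protease.

Then run a buffered series from pCa 8 to 4, holding pH and MgATP constant. Use at least three males per genotype, with sibling controls, identical chambers and matched times after extraction. Score the fraction beating, frequency and asymmetry. Photograph the stopped tails too, since a consistent hook suggests active arrest. A shifted curve indicates altered sensitivity, whereas an unchanged threshold with more arrest suggests a faulty downstream response. If these are zebrafish sperm, start near 50 µM ATP with 50 µM ADP and check that controls beat at pCa 4, where higher ATP can stop even wild type.

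Let that guide the next step, using immunoblots or proteomics for missing regulators, or electron microscopy for structural damage. If neither is informative, a sliding disintegration assay with and without calcium tests dynein activity more directly. Confirm the link to the gene with a second allele or rescue.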